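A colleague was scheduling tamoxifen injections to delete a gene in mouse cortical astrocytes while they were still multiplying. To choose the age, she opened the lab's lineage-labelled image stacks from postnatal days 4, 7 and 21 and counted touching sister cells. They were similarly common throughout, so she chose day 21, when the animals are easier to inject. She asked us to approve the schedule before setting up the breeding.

Move the induction early into the first postnatal week, and confirm with EdU or Ki67 that astrocytes are still cycling when the protein is lost. Division is nearly over by day 21, so deletion then could falsely suggest that the gene is unnecessary for proliferation. Touching sisters cannot identify the window. As new pairs become rarer, separation also slows, leaving about one labelled astrocyte in five paired at all three ages. Many late pairs have apparently just stayed together, so her level counts are expected even as proliferation collapses.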